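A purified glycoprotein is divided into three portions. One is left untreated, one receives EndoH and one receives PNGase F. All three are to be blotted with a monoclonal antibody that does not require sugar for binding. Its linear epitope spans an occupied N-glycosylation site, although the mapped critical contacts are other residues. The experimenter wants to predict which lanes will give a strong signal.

Signal depends on the protein transferred multiplied by the fraction that binds antibody. Expecting stronger signal after deglycosylation assumes that the peptide stays unchanged. However, PNGase F converts glycosylated asparagine to aspartate, and a new charge between contacts could drive that fraction toward zero. It follows that you should plan for a faint or blank PNGase F lane. EndoH keeps the asparagine, so detection may survive. This rests on limited evidence and an unconfirmed mechanism. Check by staining the same digests and probing a distant epitope, since two positive controls identify a blank as failed recognition.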